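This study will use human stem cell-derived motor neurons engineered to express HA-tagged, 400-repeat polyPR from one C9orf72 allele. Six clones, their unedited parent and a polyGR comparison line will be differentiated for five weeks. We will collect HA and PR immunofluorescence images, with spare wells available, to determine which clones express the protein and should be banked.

Blank images will not exclude a clone. Both stains miss expressed polyPR in one comparable mouse line, so we will check for this in human neurons. Unfixed cells will be sonicated in RIPA with 2% SDS and inhibitors, then cleared. Supernatants will undergo Meso Scale Discovery sandwich immunoassay (anti-PR PR32B3, 2 µg/ml, capture and detection), with parental and polyGR controls. Double negatives will prompt transcript, repeat integrity and sensitivity checks, as this recipe comes from mouse tissue. Clones positive only in lysate will be banked as expressing, with localization unknown.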